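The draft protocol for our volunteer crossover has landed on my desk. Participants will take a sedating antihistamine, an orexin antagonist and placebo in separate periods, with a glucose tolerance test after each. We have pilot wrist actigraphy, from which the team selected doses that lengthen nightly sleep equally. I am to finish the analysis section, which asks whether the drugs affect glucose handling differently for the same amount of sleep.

I should add polysomnography under placebo and both drugs, in at least a subset, before we call these doses equivalent. A wrist device infers sleep from lack of movement, so someone lying drowsy but awake can be credited with sleep. If one drug causes more of that, its gain will be inflated more. Using participants as their own controls cannot cancel an error that changes with the tablet.

We will record both signals together at the planned doses and bedtime, with balanced order and washout. For each treatment, I will take actigraphy sleep minus EEG sleep as the bias. Subtracting (drug bias − placebo bias) from each apparent gain gives the true gain. The confidence intervals for drug differences in EEG total and NREM sleep must exclude anything substantial relative to that gain, or we will revisit the doses.

I cannot predict the size of this error in our volunteers. Until we measure it, a glucose difference could still come from one drug providing more sleep.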